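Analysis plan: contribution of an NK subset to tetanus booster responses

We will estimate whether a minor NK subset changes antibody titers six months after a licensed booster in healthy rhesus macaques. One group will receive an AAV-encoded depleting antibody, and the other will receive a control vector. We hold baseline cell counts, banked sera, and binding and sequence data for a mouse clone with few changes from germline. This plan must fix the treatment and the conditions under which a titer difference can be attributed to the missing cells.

The clone's closeness to germline is the detail that matters. Expectations of rapid loss through anti-drug antibodies (ADA) come largely from heavily mutated HIV antibodies and may transfer poorly. Precautionary immunosuppression would distort our vaccine endpoint, and framework grafting could reduce affinity. We will therefore pilot a plain chimera with neither.

1. We will join the original variable domains to rhesus constant regions, using IgG1-LS with a C-terminal heavy-chain tag.
2. The cassette will contain a CMV enhancer/chicken beta-actin promoter, a furin-P2A linker and three miR-142 target sites in the 3′ untranslated region.
3. We will compare native and codon-optimized forms of each chain and verify binding of the most productive pair.
4. Eligible animals must be AAV9-seronegative, with every target allotype recognized. Each will receive 3 × 10^12 genome copies/kg of AAV9 over six intramuscular sites.
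5. We will plot serum antibody, ADA and target counts together for each animal. We provisionally expect antibody to crest near six weeks and settle in the tens of µg/mL, with wide variation. A passing ADA rise of a few µg/mL will not count as failure.
6. We will stain for the tag to detect coated survivors, sample lymph nodes, and count receptor-positive CD8 T cells, which may also disappear.
7. We will reconsider grafting or immunosuppression if climbing ADA coincides with antibody collapse and target recovery. If depletion lasts through the required interval, the main experiment will use the same construct.
8. We will compare six-month log titers between randomized groups, adjusting for baseline. If other lineages are lost, we will attribute any effect to receptor-bearing cells collectively.

The pilot is necessary because support for this design rests on one antibody and few animals, whose SIV infection might have dampened ADA. The reason it escapes rejection has not been established.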